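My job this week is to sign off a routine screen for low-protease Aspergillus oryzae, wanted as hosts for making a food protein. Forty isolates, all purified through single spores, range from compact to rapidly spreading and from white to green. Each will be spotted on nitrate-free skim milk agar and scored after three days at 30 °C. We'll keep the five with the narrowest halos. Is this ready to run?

Mixed cultures would be my first worry, but single-spore purification has settled that. I'm less comfortable that we're selecting for a missing signal, when the thing that makes the signal can also bury it. A screen like that rewards concealment as readily as low production.

On these plates, mycelium can spread across the milk as soon as it clears. Our five winners could simply be the five fastest growers, with plenty of protease left to destroy the protein we want to make.

So the schedule has to change, because A. oryzae can hide its halo for as long as it keeps growing. Scoring on day two is tempting, but with so little enzyme accumulated, nearly everything might look negative. What I can use is that 4 °C essentially stops the colony while enzyme already in the agar goes on diffusing and digesting.

I'll spot about 1,000 conidia on replicate plates of equal depth, allow three days at 30 °C, and trace each edge. The plates will then spend seven days bagged in the refrigerator. On day ten I'll measure both colony and clearing, shortlist the isolates whose halos remain narrow, and assay their supernatants at our production pH and temperature.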